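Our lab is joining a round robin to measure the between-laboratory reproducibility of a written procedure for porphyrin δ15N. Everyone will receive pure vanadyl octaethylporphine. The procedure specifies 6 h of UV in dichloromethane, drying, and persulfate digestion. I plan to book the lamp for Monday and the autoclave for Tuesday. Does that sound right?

Yes. The lamp time would be worth questioning if you were choosing your own preparation, since this pure compound gives up nearly all its nitrogen as nitrate in 0.05 M persulfate and 0.5 M NaOH without UV. But your round robin measures how reproducible one prescribed procedure is, and irradiation is part of it. Any scatter or solvent blank from that step belongs in the assessment, and a good yield from another recipe would tell the organizers nothing about it. Make both bookings and follow the procedure as written.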